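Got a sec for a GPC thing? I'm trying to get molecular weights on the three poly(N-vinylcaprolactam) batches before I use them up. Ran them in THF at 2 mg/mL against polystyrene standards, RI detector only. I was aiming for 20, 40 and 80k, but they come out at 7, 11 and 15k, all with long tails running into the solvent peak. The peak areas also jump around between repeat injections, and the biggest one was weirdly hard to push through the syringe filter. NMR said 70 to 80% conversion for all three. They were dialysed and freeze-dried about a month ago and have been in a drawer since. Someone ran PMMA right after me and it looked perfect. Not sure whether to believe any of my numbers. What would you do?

I wouldn't trust those numbers. The likeliest problem is PNVCL adsorbing to the column in plain THF, which explains the tails, erratic areas and low, bunched molecular weights. Good PMMA only shows that the instrument works.

1. Switch to DMF or DMAc with about 0.05 M LiBr at 50 °C, on a compatible column, to suppress adsorption. Calibrate with PMMA and report the values as relative.
2. Rule out incomplete dissolution, since the stiff filtration suggests aggregates or gel in the biggest batch. PNVCL picks up moisture, so vacuum dry it overnight at 40 °C, dissolve overnight in eluent at 2 mg/mL, and filter through 0.45 µm PTFE. If it still clogs, suspect microgel, in which case GPC only sees the soluble part.
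3. Allow for real differences from target. Your conversions would give roughly 15, 30 and 60k if the targets assumed full conversion, and this monomer can be hard to control.

Start with three injections of the biggest batch in the new eluent. Repeatable areas and a peak clear of the solvent mean you can run the rest. Otherwise, try DOSY to rank their sizes, or NMR end group analysis on the smallest. For absolute values, find a GPC with light scattering and measure dn/dc.

Set aside 20 mg of each before you use them up.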